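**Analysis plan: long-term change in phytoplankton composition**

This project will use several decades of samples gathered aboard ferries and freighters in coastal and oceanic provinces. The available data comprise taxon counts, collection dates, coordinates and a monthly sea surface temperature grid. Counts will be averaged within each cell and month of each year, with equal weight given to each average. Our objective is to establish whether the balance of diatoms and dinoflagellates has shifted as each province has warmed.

Attribution to warming will depend on first showing that the sampled waters shared their province's trend. Offshore, sampling bias can equal or outweigh that trend despite latitude and month adjustment, plausibly because shipping lanes move across temperature gradients. Agreement appears likelier on shelves, but the evidence is limited, so we will test every province.

**Primary check.** After trimming extensive ice-covered or unvisited areas, we will extract two tables from the grid: all cell-months, and sampled cell-months weighted equally. Both will receive the model temperature = month effect + a × centered latitude + b × year + error. We will compare b and its interval between tables. Monthly means will be compared separately, since a constant offset need not alter a trend.

**Follow-up.** Where slopes differ, we will separately refit the fixed cell-and-month climatology and the anomalies from it, to distinguish sampling change from local warming. We will also plot longitude by year and refit on consistently visited cells.

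**Reporting.** Wherever disagreement persists, compositional trends will be stated for sampled locations only, and attribution to regional warming will await further evidence.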